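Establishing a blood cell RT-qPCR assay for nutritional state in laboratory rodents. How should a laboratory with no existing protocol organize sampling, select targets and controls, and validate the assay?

Start with a paired fed versus fasted pilot in one strain, sex and age, screen about ten genes, and validate the best few in a separate cohort.

1. Define the conditions. Use about eight animals, each sampled fed and after an approved fast, typically 16 hours, in randomized order two weeks apart. Keep clock time constant, provide water, and use clean cages with nonedible bedding. Record weight, glucose and beta-hydroxybutyrate as independent evidence of fasting.

2. Standardize collection. Take about 100 µL from mice or 300 µL from rats into EDTA, using one site and staying within approved cumulative limits. Reserve a little for a differential count, because fasting changes the cell mixture.

3. Process promptly. Lyse red cells and get the leukocytes into RNA lysis buffer within a fixed interval, ideally 30 minutes. Use a low-input extraction with DNase and equal RNA input, around 20 to 50 ng. Stabilized whole blood is better when delays are unavoidable, while PBMC isolation suits larger volumes.

4. Choose candidates. Try Srebf1, Insig1, Scd1 and possibly Fasn as decreases, since falling insulin represses lipid synthesis. Screen Pdk4, Cpt1a, Slc25a20, Acadvl and Plin2 for lipid handling, but don't rely on them as positive controls. Cpt1a, Slc25a20 and Plin2 rise in fasted human PBMCs, yet in mouse PBMCs at 24 hours the first two can stay flat and Plin2 can fall. This may not hold everywhere, so let your pilot set each direction, especially for rats, total leukocytes or shorter fasts. Add Fkbp5 to track glucocorticoid exposure. Expect some to fail, since liver responses do not always carry over.

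5. Establish controls. Test Tbp, Hprt, Ppia and Rplp0, and normalize to the most stable two or three. Include no-template and no-RT controls, a pooled calibrator on each plate, and fed and fasted liver if available.

6. Validate the measurements. Require a single product, 90 to 110 percent efficiency over five dilutions, and replicates within about 0.3 cycles. Balance conditions across extraction batches and plates.

7. Validate the biology. Fix a score and cutoff from the best three to five genes, then test them blind in new animals, sizing the cohort from the pilot variance. Include refed animals and fed animals given extra handling, to check that the score reverses with food and is not simply reporting stress.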